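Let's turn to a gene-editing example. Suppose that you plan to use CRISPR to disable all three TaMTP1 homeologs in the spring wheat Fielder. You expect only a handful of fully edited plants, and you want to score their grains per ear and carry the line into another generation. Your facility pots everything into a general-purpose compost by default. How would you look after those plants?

Take your warning from another cultivar. In Cadenza, EMS-derived plants without any functional MTP1 suffer zinc toxicity in normal compost and are both male- and female-sterile. Halving the zinc by using sandy soil still leaves them without selfed seed. Whether edited Fielder behaves this way remains open, and sterility is not a recognized feature of rice or Arabidopsis mtp1 mutants. With so few wheat plants, though, you cannot assume that compost is safe.

Begin with what restores fertility in Cadenza. Genotype promptly, wash the roots, and replant in a 1:1 mix by volume of sand and perlite, with wild-type siblings alongside. Three times each week until they mature, supply 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES at pH 5.8.

To learn whether Fielder needs this, keep a few knockouts and wild types in compost. Test pollen for starch with iodine shortly before anthesis, then count selfed grains. Put most of your edited plants in the sand and perlite.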